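A hasty reader credits albumin with carrying a fatty-acid-linked oligonucleotide drug, because the drug travels in plasma's albumin-sized fraction. Yet that peak can persist without albumin, possibly because scarcer proteins of similar size grip the drug.

Likewise, beer from infected barley contains a marker with the mass of the familiar plant compound coumaroylserotonin. It is actually an isomer, with one oxygen placed elsewhere, as its fragments reveal. In both cases, size suggests a name without establishing it.

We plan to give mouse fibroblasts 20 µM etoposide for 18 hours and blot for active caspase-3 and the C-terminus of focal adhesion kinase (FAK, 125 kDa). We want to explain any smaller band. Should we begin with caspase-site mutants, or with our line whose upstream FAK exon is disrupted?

Here too, one position would establish identity, and anything sharing it gets credited to the expected occupant.

| Case | Coordinate | Assumed | Alternative |
|---|---|---|---|
| Plasma | Size | Albumin | Possibly another carrier |
| Beer | Mass | Coumaroylserotonin | Isomer |
| Blot | 40 kDa | Fragment | FAK-related non-kinase (FRNK) |

Synthesis would therefore be counted as breakdown. Etoposide induces FRNK, which matches FAK's C-terminus, from an internal promoter while FAK declines independently. Opposite band changes cannot prove cleavage, even with active caspases, and endogenous FRNK appears whichever mutant you express.

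Begin with the disrupted line. Confirm that it lacks FAK but retains the FRNK transcription unit, then treat it beside normal cells. A band that appears without FAK cannot be its fragment.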